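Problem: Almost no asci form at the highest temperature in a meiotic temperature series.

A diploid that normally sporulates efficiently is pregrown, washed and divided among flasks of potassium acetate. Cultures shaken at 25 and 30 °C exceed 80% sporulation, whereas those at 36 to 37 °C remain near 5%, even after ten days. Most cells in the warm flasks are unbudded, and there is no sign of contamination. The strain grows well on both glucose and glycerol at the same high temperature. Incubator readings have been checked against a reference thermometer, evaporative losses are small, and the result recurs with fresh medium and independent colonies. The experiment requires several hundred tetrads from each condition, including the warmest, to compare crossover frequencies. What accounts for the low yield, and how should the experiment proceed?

The likeliest cause is heat combined with liquid culture. Meiosis is more heat sensitive than mitotic growth, but some strains that barely sporulate in liquid at 37 °C do well on agar. Growth on glycerol argues against a respiratory defect, while unbudded cells are expected after starvation whether or not meiosis has begun. Longer incubation is unlikely to help.

Try plates first. Resuspend a 5 mL YPD overnight culture in 450 µL water and spread 150 µL per plate of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Incubate for ten days, using plates at every temperature to keep conditions comparable. Score four-spored asci, and viability in about 20 tetrads each.

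Plates do not rescue every strain. If they fail, pilot 30, 32, 33, 34 and 35 °C from one preculture and use the highest temperature that gives plentiful, viable tetrads. Several hundred tetrads might be recovered at 5% sporulation, but they would be a selected minority whose crossover frequencies could be unrepresentative.

If plates fail and 36 to 37 °C is essential, locate the block with DAPI staining and an early meiotic marker such as Zip1. If cells fail to enter meiosis, start them at 30 °C and shift them up after entry. If they stall in prophase, apply a defined warm interval and return them to 30 °C to finish. Report either as a temperature shift, with identically handled controls. Should asci remain scarce, a physical assay at a recombination hotspot can measure crossovers without spores, provided the homologs carry suitable restriction site differences.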